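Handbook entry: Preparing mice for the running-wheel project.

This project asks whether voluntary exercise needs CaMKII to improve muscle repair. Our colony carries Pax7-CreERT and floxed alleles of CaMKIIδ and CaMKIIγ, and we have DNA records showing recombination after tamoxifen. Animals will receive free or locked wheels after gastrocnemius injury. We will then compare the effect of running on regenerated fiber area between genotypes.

1. Starting at four weeks of age, dose all genotypes, including Cre-only controls, with tamoxifen on six successive days and then weekly through study week 8. This deletes the genes, but resting satellite cells may keep CaMKII for three months or more. An exercise benefit could then falsely appear independent of CaMKII.
2. Give a preparatory cardiotoxin injury at week 8 and leave eight weeks for healing. Proliferation should dilute the leftover protein and supply fibers with knockout nuclei.
3. At week 16, blot myoblasts from a spare cohort's injured muscles against controls. Evidence for this schedule is thin, and DNA cannot show depletion. Investigate residual signal for fibroblasts or unrecombined cells before continuing.
4. Record that cohort's fiber areas and Pax7-positive counts, since deficits may carry over.
5. After confirming depletion, reinjure the same muscle in the experimental animals and assign wheels. This second repair is the test.
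6. Measure whole sections 14 days later, because size differences are modest. Attribute effects to the muscle lineage, since fibers now share the deletion.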